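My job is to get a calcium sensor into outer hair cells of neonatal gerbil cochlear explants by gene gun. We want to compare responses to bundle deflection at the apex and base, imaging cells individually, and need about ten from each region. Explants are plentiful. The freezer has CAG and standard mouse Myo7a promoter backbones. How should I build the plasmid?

The obvious worry is the gun's low hit rate, but with ample tissue and only twenty cells needed, I can live with that.

What matters more is whether a cell that receives the DNA will express it, whichever subtype it is. If expression skips a particular group, that group seems to contribute little or nothing. Delivery is no guarantee: cultured cells given several plasmids often express only some of them, for reasons still unknown. For me, a promoter that failed at the base would leave dim or invisible cells there. I might blame fragile tissue, or read poor signal as a smaller response.

That is a real possibility with the Myo7a backbone. In mice it mirrors the canonical isoform only, giving strong expression in inner hair cells, weak expression in apical outer cells and essentially none in basal ones. Those probably get their MYO7A from a separate start site. I can only suspect the same in gerbils, but I need the base, so I'll choose CAG and recognise outer hair cells by their rows and bundles. In a pilot at the recording age, I'll count sensor-positive outer cells in each turn and divide their intensity by MYO6 staining, at fixed settings. Apex and base should both give usable signal before I compare responses.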